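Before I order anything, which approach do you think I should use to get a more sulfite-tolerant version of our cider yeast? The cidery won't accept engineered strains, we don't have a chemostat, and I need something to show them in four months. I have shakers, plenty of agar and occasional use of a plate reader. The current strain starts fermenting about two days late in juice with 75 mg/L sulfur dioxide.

I'd use adaptive evolution by serial transfer in sulfited juice. It needs only your shakers, involves no engineering and directly rewards an earlier start.

Freeze the parent, then run four to six lines in pasteurised juice at 75 mg/L sulfur dioxide, plus one without. Use nearly full tubes with airlocks, shaken gently near cidery temperature. Transfer about 1:100 once fermentation is vigorous, raising the dose by 15 to 25 mg/L whenever the lag falls below a day. Ten weeks should give roughly 100 generations. Freeze samples weekly in 15% glycerol.

Freeze one batch of juice for the whole project and fix its pH, because a 0.3 unit drop doubles the active sulfur dioxide. Add fresh metabisulfite at the same interval before each inoculation, and spin down the inoculum, since carried-over acetaldehyde binds sulfite.

If nothing improves by week five, try UV mutagenesis to about 30% survival, provided the cidery agrees, and resume transfers. If they would switch yeasts, a tolerant commercial wine strain is quicker still.

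Keep the last six weeks for testing. Grow about 30 isolates twice without sulfite, compare their lags with the parent's in sealed microplates, and ferment the best three in triplicate. Check final gravity, flavour, hydrogen sulfide and acetaldehyde, as tolerance can bring off-flavours.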